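Dear student,

A plankton ecologist would reasonably expect genus-specific primers to report only that genus. In the Arctic, however, primers for *Pseudo-nitzschia* also detect another diatom. Because the intruder favors cold, salty water, counting its signal can create an apparent ecological trend in the intended species.

Likewise, someone studying brain implants may take all attached collagen for scar. Normal surface membrane contains it too, and an implant that happens to pull some away looks more scarred than its neighbor. In both cases a shared marker lets variation in a bystander pose as variation in the target. That brings me to your outline.

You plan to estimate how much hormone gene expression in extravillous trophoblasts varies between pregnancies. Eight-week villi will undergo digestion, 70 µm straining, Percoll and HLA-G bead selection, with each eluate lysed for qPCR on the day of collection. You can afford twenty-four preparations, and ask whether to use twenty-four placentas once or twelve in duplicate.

Either design takes a single marker's word for what is in the tube. Your stray diatom, or torn membrane, is the hormone-rich syncytiotrophoblast. Carryover will raise your values and, since it probably varies with digestion, may exaggerate differences between pregnancies. Replication won't remove that bias, and unlike the ecologist you cannot discard a separate peak afterwards.

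Multinucleated syncytial fragments remain with your cells through all those purification steps. They stain weakly for HLA-G, though we can't say how much of their capture is simple trapping. I would use twelve placentas, digested in duplicate to estimate preparation noise, and book a microscope for every harvest. Record the fragment frequency in a Hoechst-stained aliquot, then pipette the large bodies, about 25–80 µm, away from the small mononucleated cells. Aim for a recount of 600 objects without a fragment before you add lysis buffer.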